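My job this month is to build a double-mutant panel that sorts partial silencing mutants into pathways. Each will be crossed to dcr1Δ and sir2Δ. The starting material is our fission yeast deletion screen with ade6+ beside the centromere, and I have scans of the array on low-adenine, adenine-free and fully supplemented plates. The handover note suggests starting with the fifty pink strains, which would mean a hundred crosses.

Those crosses will only tell me about pathways if the parents really have silencing defects. Pink is weak evidence of that. White colonies identify severe mutants well enough, but for partial mutants I should get about four times the proportion of known silencing genes by choosing on growth.

I will therefore reopen the adenine-free scans, check that sir2Δ outgrows wild type, and sort colonies into strong, intermediate, barely increased and wild-type growth. Everything in the top two groups becomes a candidate regardless of colour. I will not top up with pink strains.

Since this rule has a slim evidence base, I will work out the share of known genes in each growth and colour group, going lower if the third growth group still contains some.

Before crossing, I want a PCR-confirmed deletion and native centromeric RNA at least twice wild type. Validated intermediate growers will be my partial mutants. I may lose some very weak ones, but each cross will start from a measurable defect.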